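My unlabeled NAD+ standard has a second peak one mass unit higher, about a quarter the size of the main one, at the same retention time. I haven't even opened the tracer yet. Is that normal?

Yes, that is the normal M+1 isotope peak. NAD+ has 21 carbons, each with a 1.1% chance of being carbon-13, and with a little nitrogen-15 that gives a peak about 26% of the main one. You should also see M+2 at roughly 6% and M+3 at about 1%. Ratios in MS/MS can be lower, depending on the fragment monitored.

Once you start using the tracer, correct for natural abundance with a tool such as IsoCor or AccuCor so these peaks aren't counted as label (MS/MS data need a correction that accounts for the fragment). Run an unlabeled sample with each batch, which should read close to zero enrichment after correction.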